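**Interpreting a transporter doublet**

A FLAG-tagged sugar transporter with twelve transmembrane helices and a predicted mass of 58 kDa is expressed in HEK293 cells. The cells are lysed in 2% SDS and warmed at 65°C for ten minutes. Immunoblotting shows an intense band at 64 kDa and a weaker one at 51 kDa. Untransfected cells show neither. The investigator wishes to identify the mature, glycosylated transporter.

Compare this lysate with a cold-extracted, unheated sample before naming either band. Pellet membranes from freeze-thawed cells at 100,000 g for 30 minutes at 4°C. Extract them overnight at 4°C in buffered saline with 1% dodecyl maltoside, using protease inhibitors throughout. Spin again, leave the supernatant in reducing SDS sample buffer overnight at room temperature, and run both preparations together.

Position alone misleads because hydrophobic helices bind SDS atypically, so a glycosylated monomer can run below its calculated mass. Moreover, SDS extraction with even moderate heat can convert most of the protein into a crisp aggregate only about 25% higher. Untransfected cells would lack that band too.

If the 64 kDa band fades with gentle handling while the 51 kDa band strengthens, they are probably aggregate and monomer, respectively. An unchanged upper band may be a real modified form. Only then digest the mild extract, denatured at 37°C, with Endo H and PNGase F beside a mock reaction. A shift alone cannot identify the monomer, since aggregates also carry glycans.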